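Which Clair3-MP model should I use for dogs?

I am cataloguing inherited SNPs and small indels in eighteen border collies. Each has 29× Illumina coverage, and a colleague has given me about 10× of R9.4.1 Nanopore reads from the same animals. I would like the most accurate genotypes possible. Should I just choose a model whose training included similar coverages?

What stands out is 10× R9.4.1 beside already sufficient Illumina coverage. Run Clair3 on the Illumina reads only. Sparse, noisy reads muddle indel alleles in repeats and can roughly triple total error, even with coverage-matched training. Merging helps below about 15× Illumina, or near 30× Nanopore for SNPs and duplications.

These are human-derived guidelines and reports are mixed. Try each platform and the combination on a dog with trusted genotypes, excluded from training and matched to your depths. Merge only if (1 − joint F1)/(1 − best single-platform F1) is under one.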